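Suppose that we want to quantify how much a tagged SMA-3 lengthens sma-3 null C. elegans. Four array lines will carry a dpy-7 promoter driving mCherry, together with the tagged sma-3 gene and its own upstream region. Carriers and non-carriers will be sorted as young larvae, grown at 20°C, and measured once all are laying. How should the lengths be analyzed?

Unconscious selection of large adults is no concern, because the animals are sorted as young larvae. A collagen promoter in a signaling rescue might also give pause, since a driver can reach the right tissue without supplying a protein adequately. Smad expressed from dpy-7 or rol-6 can fail to restore length, perhaps because transcription follows the molts. Reports conflict, so hypodermal rescue calls for trying elt-3 first and checking failed constructs alongside pharyngeal expression.

That failure, however, requires the Smad to depend on the collagen promoter. Here dpy-7 drives only the red marker, and SMA-3 is made from its native promoter.

The ordinary analysis therefore applies. For each line, calculate percentage gain as 100 × (transgenic mean / sibling mean − 1). Treat the lines as four replicates, and report each gain with their mean and spread.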